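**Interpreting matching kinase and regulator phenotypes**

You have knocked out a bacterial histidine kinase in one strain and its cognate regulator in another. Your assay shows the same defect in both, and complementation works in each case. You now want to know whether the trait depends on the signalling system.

Each strain still carries one partner. That leftover protein might cause the defect through stray phosphorylation, which complementation would also correct. How often this happens is unknown, so test it.

Make an unmarked, in-frame deletion of both genes. Assay it alongside the wild type, both singles and the double complemented with both genes, using matched vectors. A rescuable defect in the double supports a requirement. If its confidence interval excludes a meaningful defect, the system is dispensable under your conditions. Until then, report only that losing either gene impairs the trait.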